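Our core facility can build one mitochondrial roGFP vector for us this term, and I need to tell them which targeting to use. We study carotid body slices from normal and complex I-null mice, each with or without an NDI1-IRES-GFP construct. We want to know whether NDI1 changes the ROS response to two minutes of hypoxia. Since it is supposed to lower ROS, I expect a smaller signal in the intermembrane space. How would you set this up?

Ask for matrix targeting, because that is the side of the inner membrane where NDI1 works. Its reputation for lowering ROS is unreliable when oxygen is scarce. Reduced ubiquinone builds up and apparently makes it spill electrons into the matrix, converting the normal decline into an increase. An intermembrane probe could show a rise with or without NDI1 and miss that difference.

Remove the GFP from your construct before imaging, as its fluorescence contaminates the ratio. Collect an unbroken recording from each cell, including recovery, and end with 0.1 mM hydrogen peroxide as a probe check. With background removed, compute F400/F484 and subtract the resting value from the last hypoxic value.

Expect negative differences in both groups lacking NDI1 and positive differences in both groups expressing it, including the one with intact complex I. This pattern has little independent confirmation, so begin with a pilot.

In separate slices, image NADH with 1 µM rotenone. A persisting hypoxic rise supports NDI1 carrying the response, although it leaves open whether NADH or ROS drives the cell's activation.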